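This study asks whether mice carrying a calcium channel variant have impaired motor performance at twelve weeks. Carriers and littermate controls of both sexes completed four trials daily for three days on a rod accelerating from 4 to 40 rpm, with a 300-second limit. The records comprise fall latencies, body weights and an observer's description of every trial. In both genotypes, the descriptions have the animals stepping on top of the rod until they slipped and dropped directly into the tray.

The animals went directly from stepping to falling, and this settles the choice of endpoint. Fall latency becomes ambiguous when mice grip the rod and ride around with it, because groups may then differ in holding on as well as in keeping pace. Such data require the time of first rotation, the fall time and a rotation count from each trial. Here neither genotype rode the rod, so walking time equals total time. Latency to fall will be the primary outcome, without rescoring.

1. We will match each trial to its animal, genotype, sex and day. Exclusions will be limited to documented equipment or handling failures and decided blind to genotype.

2. We will plot latency across trials for each mouse, together with group means.

3. We will tabulate any trials reaching 300 seconds. If they are common, we will add a faster ramp, since a ceiling can conceal differences.

4. We will fit a mixed model with genotype, sex, trial and their interactions as fixed effects and mouse as a random effect, then inspect the residuals. The sample size is the number of mice.

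5. We will report the genotype difference in mean latency, averaged over trials, in seconds with a 95% confidence interval. Performance will be called unaffected only if that interval excludes a meaningful deficit, specified before unblinding.

6. We will assess motor learning separately by comparing improvement across trials. A group that starts lower and improves equally has not shown a learning deficit.

7. We will compare body weights and, if they differ, present a weight-adjusted analysis alongside the primary one.

Shorter latencies in carriers will be reported as an earlier failure to keep pace with the rod, consistent with impaired coordination. Any claim about muscle strength would require a separate test.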